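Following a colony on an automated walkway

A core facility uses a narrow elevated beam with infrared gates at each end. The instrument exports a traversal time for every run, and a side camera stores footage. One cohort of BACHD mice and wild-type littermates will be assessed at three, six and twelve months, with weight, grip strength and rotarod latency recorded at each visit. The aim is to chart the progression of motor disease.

Pair every gate time with a count of slips, and allow for mutants being the quicker group. The gates register only departure and arrival, so a stumbling dash can earn the best score. Between 2 and 12 months, BACHD mice can complete beam and pole tasks sooner than controls despite rotarod deficits. Weak braking and an urge to leave the height are plausible but untested causes.

1. Write down a prediction for the particular model, age and task. Here, expect shorter crossings with more slips. Other lines differ: on the pole, N171-82Q mice tend to be fast when young, with males becoming slow by about 14 weeks.
2. Pilot the instrument, including repeat sessions. The evidence for faster completion comes from one laboratory and from previously untested animals. Findings elsewhere are mixed, and practice may change the pattern.
3. Keep the schedule constant. One workable arrangement is to train on one day and run five trials the next, at least 30 minutes apart.
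4. From the footage, record hesitation before starting separately from crossing time, and count slips and falls.
5. Compare genotypes with two-sided tests that account for repeated measurements of each mouse. Keeping only the shortest runs may favor uncontrolled ones, so also analyze controlled crossings alone and state how many runs each genotype lost.
6. Because BACHD mice are heavy, repeat the analysis with only those mutants within two standard deviations of the wild-type mean weight.
7. Set the times beside slips, rotarod latency, climbing frequency if available, and grip strength divided by body weight. Uncorrected grip can flatter a heavy mouse.

Build the progression curve chiefly from slips and rotarod performance, and display traversal time alongside it. A mouse that arrives earlier while missing more steps should never be classed as better coordinated.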